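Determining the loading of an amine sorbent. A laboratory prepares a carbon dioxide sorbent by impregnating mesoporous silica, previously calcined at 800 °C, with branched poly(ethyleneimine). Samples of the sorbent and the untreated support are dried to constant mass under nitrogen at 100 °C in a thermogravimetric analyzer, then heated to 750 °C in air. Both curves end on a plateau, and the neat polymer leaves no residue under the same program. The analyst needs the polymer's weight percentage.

Mass loss in air arises as combustible matter burns and surface groups depart. It can overstate a coating when the support burns with it, as polyamine-coated oxidized carbon nanotubes appear to do, and nitrogen analysis is then needed. Here the support is silica, which cannot burn, so ordinary blank-corrected thermogravimetry is appropriate. Express each loss L between 100 and 750 °C as a fraction of dry mass, and calculate polymer wt% = 100 × (L_sorbent − L_silica)/(1 − L_silica). The blank allows for the little water released by surface hydroxyl groups.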